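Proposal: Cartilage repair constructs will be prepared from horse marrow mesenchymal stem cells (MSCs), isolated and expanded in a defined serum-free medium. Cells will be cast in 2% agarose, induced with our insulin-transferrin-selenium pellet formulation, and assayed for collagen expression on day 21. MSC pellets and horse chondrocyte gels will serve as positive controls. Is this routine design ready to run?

Review: Each control matches the constructs in only one respect, the cells or the gel. A requirement that appears only when those particular cells are dispersed, perhaps from lost contact and anchorage, will escape both.

Human marrow MSCs raised without serum show this pattern. Pellet medium can fail to sustain them in agarose while pellets and chondrocytes remain healthy. I can only suspect the same in horses, but you could mistake dying constructs for poorly differentiating ones.

Please run a pilot first. For human cells, modest evidence supports retaining 5% of the expansion medium SPE-IV throughout induction, which maintains viability and allows chondrogenesis. Titrate your own expansion medium around 5%, including a group with none. Apply a live/dead stain to undigested gels near day 10, assess differentiation on day 21, and choose a concentration that passes both tests.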